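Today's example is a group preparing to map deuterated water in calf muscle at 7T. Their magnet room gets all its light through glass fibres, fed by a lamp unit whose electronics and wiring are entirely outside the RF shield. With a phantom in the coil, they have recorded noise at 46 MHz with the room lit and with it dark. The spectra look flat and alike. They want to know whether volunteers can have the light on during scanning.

A hasty verdict would wrongly throw out this comparison and send the group looking for a circuit breaker. Let us see why that is tempting. In many magnet rooms, the ordinary switch darkens the lamps but can leave their drivers and power supplies energised. Any interference from those electronics then appears in both recordings, so agreement proves little. In such a room, you need a reference taken with the lighting isolated at its breaker, which may be in the technical room.

Now look at how this room is lit. Only glass and light enter the shield. There is no driver inside to radiate, and no lighting cable to carry interference in. The ordinary comparison answers their question, so we finish it in the ordinary way.

First, keep the phantom in the coil and close the RF door. Second, record deuterium noise without transmitting, holding gain and bandwidth fixed. Third, alternate between lit and dark a few times, so that you can tell drift from a real difference. Fourth, inspect each channel's standard deviation and spectrum, along with the covariance between channels.

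Fifth, divide the lit standard deviation by the dark one, and call that ratio R. The lit room retains 1/R of the signal-to-noise ratio and needs R² times the averaging. If R differs from one by no more than the scatter between repeats, and the spectra and covariance agree, the light has no measurable cost. The volunteers can have it on.

Finally, at each session, settle the volunteer, close the door, confirm that you can monitor them, and check a brief noise scan against a comparably loaded baseline. Keep the same room conditions for prescans and calibration phantoms. Should excess noise turn up one day, examine the door seal and any powered equipment that has been brought in.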